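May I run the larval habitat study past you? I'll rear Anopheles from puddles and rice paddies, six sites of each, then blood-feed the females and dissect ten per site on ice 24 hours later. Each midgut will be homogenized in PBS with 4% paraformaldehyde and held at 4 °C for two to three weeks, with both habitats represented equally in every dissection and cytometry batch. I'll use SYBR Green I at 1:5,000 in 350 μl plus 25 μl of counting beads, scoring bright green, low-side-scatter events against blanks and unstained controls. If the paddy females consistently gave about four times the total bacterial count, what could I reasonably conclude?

SYBR Green counting was largely developed for water samples, and it relies on bacteria retaining their DNA, travelling separately and standing out from the background. Fixed cells can lose brightness or break down in storage, but yours stay cold, and both habitats share every batch. To create a fourfold difference, storage would have to remove an extra three quarters of the bacteria from puddle samples alone. Even with different communities, that is implausible over two to three weeks.

A blood-fed midgut is less clean than water. It contains host DNA fragments and abundant protein that fixative can cross-link into clumps, so some debris may enter your gate and some bacteria may be lost from it. However, mammalian red cells have no nuclei, bacteria are near their peak at 24 hours, and your bright, low-scatter gate excludes whole nuclei and most pigment. With the same blood source, shared background would tend to shrink the ratio, while proportional losses would cancel. These effects limit absolute accuracy much more than they threaten the direction of your result.

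Habitat can also affect adult size and hence meal volume. That might contribute a difference of some tens of percent, but is unlikely to supply fourfold by itself, and the difference per gut would still be real. Wing lengths would help you judge its contribution.

If the pattern holds across the six sites of each type, you could reasonably conclude that paddy-derived females carry roughly four times as many midgut bacteria 24 hours after feeding under your rearing conditions. This is an association between larval habitat and total load, counting both live and dead cells. It would not yet show that the bacteria came from the larval water, or that community composition or vector competence differs.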